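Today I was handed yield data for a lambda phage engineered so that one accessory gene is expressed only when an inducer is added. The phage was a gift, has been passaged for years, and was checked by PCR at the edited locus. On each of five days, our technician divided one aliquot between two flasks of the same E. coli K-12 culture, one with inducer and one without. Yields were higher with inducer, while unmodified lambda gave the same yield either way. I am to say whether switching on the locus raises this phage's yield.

An old, donated stock checked at a single locus makes me think about what else is in its genome. That matters when a mutant is compared with a separately grown parent or repaired virus. Passage, plaque purification and labelling errors can leave two such stocks a dozen or more protein-altering changes apart, and repeating the assay repeats their effects.

For that design, I would sequence both working stocks in full, align them to one reference, record each variant's coding effect and share of reads, and look for anything unshared. If more than the edit differed, I would want a fresh, resequenced pair or independent mutants.

Here, though, both flasks received phage from the same aliquot. Whatever mutations it has collected went into both, and even a mixed population would have entered in essentially the same proportions. There is no second lineage whose background could be mistaken for the effect of induction. The unmodified phage is also compared only with itself. I don't need genome sequences to answer this question, so I will do the ordinary paired analysis.

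First, I will calculate each titre as the plaque count divided by the product of the plated volume and the dilution, expressed as a fraction. Next, I will subtract the uninduced log10 titre from the induced log10 titre for each day. I will average those five differences and form a 95% confidence interval as the mean plus or minus 2.78 standard errors, using four degrees of freedom. Raising ten to the mean and to each limit gives the fold change and its interval. Finally, I will treat the unmodified phage's data the same way, to document the control for general effects of the inducer.

If the engineered phage's interval lies above one, I will report that inducing the locus raises its yield by the estimated factor. I will say "locus" because the induced transcript might also run into neighbouring genes.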